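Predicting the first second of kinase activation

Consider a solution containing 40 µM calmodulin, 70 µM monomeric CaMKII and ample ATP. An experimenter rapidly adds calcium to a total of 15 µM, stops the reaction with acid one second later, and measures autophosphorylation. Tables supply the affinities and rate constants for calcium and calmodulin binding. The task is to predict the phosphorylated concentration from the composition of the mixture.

The decisive choice is to follow calcium loading through time. Calculating fully loaded calmodulin, CaM4, from an equilibrium equation can inflate the prediction a hundredfold or more. The likely explanation is that limited calcium is shared among many molecules, whose rapidly exchanging N-lobes and slowly filling C-lobes are rarely full simultaneously. Allowing only CaM4 to bind kinase lowers output severalfold, far too little to compensate.

Assign each lobe zero, one or two ions, giving nine free and nine kinase-bound states. Give each binding step a net flux of kon[A][B] − koff[AB], and conserve total calcium. Choose constants so that both routes around every binding cycle have the same overall affinity. Let bound subunits pair and react at about 1 per second with CaM4, or 0.05 to 0.1 per second with one full lobe. Integrate to one second, confirming that CaM4 species never exceed a quarter of total calcium.

These error estimates concern well-mixed monomer models below roughly 50 µM calcium and within about five seconds. They lack experimental validation, so compare predictions with a measured time course.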